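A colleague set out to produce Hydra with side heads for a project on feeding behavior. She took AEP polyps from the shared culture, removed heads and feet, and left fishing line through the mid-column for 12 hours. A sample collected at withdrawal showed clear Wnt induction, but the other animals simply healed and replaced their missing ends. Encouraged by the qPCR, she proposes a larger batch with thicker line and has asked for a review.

Wnt genes rise after this injury whether or not an ectopic head will follow. They do so in Basel, 105 and AEP, but only the first two go on to make ectopic oral structures. Her qPCR therefore gives no reason to expect that a larger AEP batch will succeed.

I recommend keeping the technique and adding Basel. She should trim both strains immediately before piercing them, leave the line for 12 hours, and record ectopic tentacles per polyp four days after injury. Intact impaled animals provide a negative control, and immediate withdrawal shows what duration contributes. If Basel responds and AEP does not, she should move the project to Basel. Support for the strain difference is still slim, which makes this small check worthwhile before scaling up.

Should she later want heads at the foot end, she must thread a responsive strain lengthwise for 12 hours and then remove the oral half. Left attached, the regenerating oral end suppresses them.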